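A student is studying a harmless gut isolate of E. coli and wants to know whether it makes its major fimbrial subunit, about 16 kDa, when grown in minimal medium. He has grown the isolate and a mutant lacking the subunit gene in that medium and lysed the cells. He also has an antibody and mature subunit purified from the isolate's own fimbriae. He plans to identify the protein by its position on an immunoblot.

Consider what produces each band. The standard enters the gel accompanied only by buffer. The cellular subunit enters with the contents of whole cells, which can slow a small protein. These lanes thus differ in background and possibly in protein, and a higher band cannot reveal which is responsible.

To isolate the protein, hold the background constant. Mix purified subunit into mutant lysate before adding sample buffer, matching the test lane's cell equivalents and approximate signal. This becomes the positional reference.

To isolate the background, hold the protein constant. Run pure subunit beside that mixture, and any gap is the lysate's contribution.

To exclude a cross-reacting band, remove the protein altogether by running plain mutant lysate.

With the test sample, that makes four neighbouring lanes, all needed on the first run. The subunit is identified when the test band is level with the mixture and missing from the plain mutant, within a tolerance set by repeat gels. This establishes production, though not surface display.

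Such slowing is known for CfaB in a single gel system, so this subunit may show none. The reasoning holds either way.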